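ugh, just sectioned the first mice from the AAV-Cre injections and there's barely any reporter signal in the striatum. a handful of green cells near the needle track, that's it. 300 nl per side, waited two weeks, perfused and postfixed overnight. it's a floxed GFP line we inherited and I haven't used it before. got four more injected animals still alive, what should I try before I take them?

Stain your spare sections for GFP and Cre before taking any more mice. My best bet is dim native GFP, which is common in older reporter lines, especially after overnight fixation. Try chicken anti-GFP at 1:1000 overnight at 4°C, with a far-red secondary and an uninjected control. Check your green cells in the red channel too, since needle damage autofluoresces in both.

1. If staining reveals widespread GFP, the injections worked. Stain routinely and shorten the postfix to 2 to 4 hours.
2. If Cre is also scarce, suspect delivery or virus. Check placement, titre and serotype, since AAV2 spreads little. Next time, try 500 nl of fresh AAV5 or AAV9 at a few times 10^12 vg/ml, at 100 nl/min, waiting 10 minutes before withdrawing.
3. If Cre is widespread but GFP isn't, suspect the line. Genotype the mice and confirm the exact allele, since some express poorly in adult brain or also need Flp or tTA. Ai14 is a dependable replacement that needs no staining.

Meanwhile, let the other four reach three to four weeks, which helps with slow expression but won't rescue a missed injection. Then take one and stain it before committing the rest. If Cre is still scarce, consider reinjecting the others, provided your protocol allows a second surgery.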